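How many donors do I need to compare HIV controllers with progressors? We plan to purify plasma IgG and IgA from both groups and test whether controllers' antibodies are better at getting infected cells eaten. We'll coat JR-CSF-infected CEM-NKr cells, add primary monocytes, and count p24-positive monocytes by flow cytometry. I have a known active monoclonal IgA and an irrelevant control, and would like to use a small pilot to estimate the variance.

Settle your targets before estimating variance. With primary monocytes, infected CEM-NKr cells can give no measurable uptake even with an active antibody, while infected primary CD4+ T cells give a clear signal. Your pilot could describe only background noise, and the groups would look alike however many donors you recruited.

Labs differ on this, so test both targets first with the same monocytes. Give each your active IgA, the irrelevant IgA and no antibody. Coat 30,000 targets for 30 minutes at 37°C, then add 90,000 dye-labeled monocytes for three hours. Stain surface CD3 to detect attached targets, then fix, permeabilize and stain p24. Gate on the no-antibody wells, and subtract the irrelevant-antibody percentage from the test percentage.

Keep whichever target beats background, or either if both do. If neither does, check antibody binding and monocyte CD89. If you can't compare them, choose primary cells.

Then run your pilot on that target and calculate donor numbers from the background-subtracted values, separately for IgG and IgA, since IgG can give weaker signals.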